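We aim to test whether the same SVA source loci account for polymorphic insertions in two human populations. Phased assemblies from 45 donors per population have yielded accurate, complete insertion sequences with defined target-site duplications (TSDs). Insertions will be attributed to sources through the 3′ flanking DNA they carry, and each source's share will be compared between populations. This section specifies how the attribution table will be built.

Attribute insertions without a fixed length floor or a unique-mapping requirement. Real transductions reach down to about 9 bp and, at that size, often consist of the source's TSD. Longer ones may hit several loci because the reference contains siblings. Conventional filters would therefore shrink some sources' shares more than others.

1. Admit only insertions with reliable sequence and boundaries, and align each to its subfamily consensus. Extract all non-SVA sequence between the element and its downstream TSD. Disregard poly(A) and isolated substitutions, which most tails contain. Do not demand an internal tail or second polyadenylation signal. Do not mask repeats, since half or more of transductions can be expected to include them.

2. Map the longer segments and examine every strong hit. Treat a hit as a probable transduced copy if poly(A) follows it or one TSD pair encloses it with an SVA. Take as the origin the locus lacking both features, which will usually exist in chimpanzee.

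3. Search upstream of each origin for a source SVA, in references and in our own insertions. Confirm it by locating its TSD inside the segment. Retain clear origins with no visible source, since the element may be rare or lost.

4. For segments too short to map, select candidate parents by subfamily and shared variants. Align the entire insertion to each parent and its flanks. Attribute it when the extra bases match directly after the parent's tail, starting with the parent's TSD, which is distinct from the insertion's own. Record unmatched segments as unresolved.

5. Estimate chance exact matches as N/4^k for N candidates and k bases. This understates the risk for A-rich segments, and no false-positive rate is established, so repeat the matching against unrelated SVA flanks to decide which lengths to trust.

6. Cluster insertions sharing a segment and verify that their origins agree. Map composite segments piece by piece, counting each insertion once.

7. Compare populations twice, with and without short calls, and state whether the conclusion changes.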